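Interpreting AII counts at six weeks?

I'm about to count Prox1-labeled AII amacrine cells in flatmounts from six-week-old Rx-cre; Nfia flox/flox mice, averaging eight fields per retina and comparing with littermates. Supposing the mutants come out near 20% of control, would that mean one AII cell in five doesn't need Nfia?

Averaging shows the loss, but lumps fully and partly deleted tissue together. Rx-cre eliminates NFIA from large nasal expanses. Elsewhere scattered cells keep it, including the surviving AIIs, so your inference fails.

Track nasal and co-stain for NFIA. The regional pattern comes from a single colony, so compare your nasal, dorsal and ventral double-positive densities, each scaled to matching littermate fields. If nasal is lowest, try counting it separately against position-matched controls, picking fields by NFIA absence. Improvement over averaging isn't assured. Either way, score your survivors for NFIA before writing about them.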